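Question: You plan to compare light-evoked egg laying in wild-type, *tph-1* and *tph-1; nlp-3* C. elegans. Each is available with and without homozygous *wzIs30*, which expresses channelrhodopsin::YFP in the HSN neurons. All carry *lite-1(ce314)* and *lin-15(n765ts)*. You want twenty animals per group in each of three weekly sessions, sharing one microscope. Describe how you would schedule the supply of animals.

Model answer: The easiest schedule, picking weekly from the transgenic stocks, assumes that a modification present in every group affects them all equally. That fails whenever the background interacts with a mutation being compared. In the bacterium Vibrio fischeri, a deletion that makes cultures less sticky can give a regulator an apparent effect that it scarcely has in intact cells. The reason is unknown, and sharing the deletion between strains is no protection.

The shared modification here is the transgene. If it harmed one mutant's neurons disproportionately, every session would exaggerate that mutant's signaling defect.

Homozygosity for *wzIs30* does cause abnormal HSN development in some animals, so the timetable must deliver heterozygotes. Maintain all six parental stocks, with males of the three transgenic ones. Several days before each session, mate those males to the corresponding nontransgenic hermaphrodites. The day before, pick YFP-positive late L4 hermaphrodites, whose fluorescence proves that they are cross progeny. Give them 24 hours on retinal, keeping no-retinal controls alongside. Reserve microscope time to check HSN morphology in all three genotypes. Set up new crosses every week, because letting heterozygotes self brings homozygotes back.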